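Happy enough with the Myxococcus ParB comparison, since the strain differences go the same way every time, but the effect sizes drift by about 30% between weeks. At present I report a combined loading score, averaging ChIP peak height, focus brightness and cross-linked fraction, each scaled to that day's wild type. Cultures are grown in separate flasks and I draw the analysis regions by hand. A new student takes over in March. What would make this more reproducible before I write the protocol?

Drop the combined score and report the three measurements separately. They measure different things, and averaging hides which one drifts. A 30% drift with consistent rankings is not alarming.

- Replot the existing data by assay, including raw wild-type values, since one noisy reference shifts every ratio that day.
- Choose one primary readout. For loading, I would use input-normalised ChIP signal integrated over a fixed window covering the whole enriched region around parS.
- Report cross-linked fraction as conformation, since chromosome-bound B. subtilis ParB often appears to have an open gate. Myxococcus may differ, so check how your signal depends on parS.
- Run three independent wild-type cultures each time, and analyse log values with day as a block.
- Standardise inoculum age, flask volume and harvest density, and split each culture among the assays.
- Replace hand-drawn regions with a script, and test it on your old images.

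Before March, have the student process the same cultures alongside you using only the written protocol, then clarify any step where you diverge.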